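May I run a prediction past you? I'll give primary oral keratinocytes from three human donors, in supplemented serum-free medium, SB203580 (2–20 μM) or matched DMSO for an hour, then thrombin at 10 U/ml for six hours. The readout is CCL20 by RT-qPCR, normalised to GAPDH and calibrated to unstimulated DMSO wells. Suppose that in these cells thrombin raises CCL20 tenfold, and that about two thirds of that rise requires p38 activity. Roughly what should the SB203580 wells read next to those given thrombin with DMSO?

I'll take the arithmetic first. Unstimulated DMSO wells read 1 and thrombin wells read 10, so the rise is 9. Removing the two thirds that requires p38 leaves 3 above baseline, or a reading of 4. SB203580 inhibits cellular p38α and p38β with half-maximal effects at roughly 0.5 µM, so an hour at 2 µM in serum-free medium should block most of that activity, and 10 µM nearly all.

Could the inhibitor shift baseline CCL20 enough to mislead me? If it halved the basal contribution, I would get about 3.5 instead of 4, and even abolishing that contribution removes only one unit against an expected drop of six. It would have to scale down all CCL20 expression by about 60% to mimic the result, and you have stipulated that the rise itself needs p38. Inhibitor-only wells would measure any shift, but I don't expect it to change the prediction.

I also consider the top dose, since at 10 to 20 µM SB203580 increasingly affects other kinases. That could move those readings somewhat, although seven hours is unlikely to cause enough toxicity or GAPDH drift to obscure the effect. I would give most weight to suppression already present at the lower doses.

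I expect the SB203580 wells to read about fourfold over unstimulated, against tenfold for thrombin with DMSO. That is roughly 40% of the thrombin signal, or 1.3 cycles later after normalisation. The 2 µM wells may read nearer five, with higher doses levelling off around four.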